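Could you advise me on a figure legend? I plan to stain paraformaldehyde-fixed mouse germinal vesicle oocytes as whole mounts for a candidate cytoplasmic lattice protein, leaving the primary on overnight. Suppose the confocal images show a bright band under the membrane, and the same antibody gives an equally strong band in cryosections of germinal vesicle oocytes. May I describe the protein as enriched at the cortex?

Yes. Some lattice proteins acquire a false rim when whole oocytes are stained overnight or wait overnight before staining. Labs differ in seeing this, so with whole mounts alone you should check one batch, comparing overnight staining against a prompt hour at room temperature.

Your cryosections answer that concern. Cutting the cell gives the antibody direct access to the interior and involves no long whole-mount incubation, so a strong band there confirms the location. Keep your schedule, show the section beside the whole mount, and describe the protein as cortically enriched.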